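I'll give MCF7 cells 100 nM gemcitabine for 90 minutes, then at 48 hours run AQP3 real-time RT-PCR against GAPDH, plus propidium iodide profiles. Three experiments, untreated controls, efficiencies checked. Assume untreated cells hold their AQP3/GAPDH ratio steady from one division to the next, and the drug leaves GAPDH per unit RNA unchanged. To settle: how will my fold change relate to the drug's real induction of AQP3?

The efficiency-corrected fold change is the AQP3/GAPDH ratio in treated cells divided by that in controls. Because the drug leaves GAPDH per unit RNA unchanged, the reference cancels, leaving the change in AQP3 transcript per unit RNA.

Gemcitabine stalls DNA synthesis, so the propidium iodide profiles may well show cells accumulating in S phase. Could that redistribution alone raise the ratio? It would require S-phase cells normally to carry more AQP3 relative to GAPDH than other cells do. I am assuming that the ratio holds steady from one division through to the next, so every phase has the same baseline, and changing the mixture of phases leaves the average where it was. The profiles will describe the arrest, but they give me nothing to correct for.

I'll calculate ΔΔCt for each experiment and report the geometric mean fold change with its confidence interval. Within experimental error, that fold change will equal the drug's real induction of AQP3 mRNA at 48 hours, so a measured threefold rise means about threefold induction.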